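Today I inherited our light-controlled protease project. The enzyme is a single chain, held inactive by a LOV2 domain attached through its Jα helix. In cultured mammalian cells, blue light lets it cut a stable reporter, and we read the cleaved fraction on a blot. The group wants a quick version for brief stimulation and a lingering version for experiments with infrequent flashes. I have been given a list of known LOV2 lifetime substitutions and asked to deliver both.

It looks like two cloning jobs, but the residues that set recovery may also help keep Jα docked. That mechanism is unproven, yet I should expect more cutting in darkness from both fast and slow mutants. Since the cleaved reporter persists, leak will pile up from transfection onward. The evidence I am leaning on concerns a recombinase, and reports elsewhere are mixed, so I have to check it in this protease.

I'll begin with several substitutions in each direction. Each gets lit and unlit wells next to the parent, with the same expression time and temperature. Anything that cuts appreciably in darkness, or no longer responds, is out. This screen matters most, because a leaky mutant could pass for an excellent lingering one if I only looked at lit wells.

Next I'll find maximal cleavage under prolonged light, as some reporter may never be cut. I'll show dark cleavage separately and calculate induction as (light − dark)/(ceiling − dark).

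Survivors will get 10- and 60-second pulse periods with 10–50% illumination, and longer gaps if the slow ones need them. A quick version should lose ground to the parent across long gaps and regain it across short ones. A lingering version should have its greatest advantage across long gaps. A similar loss everywhere would point to impaired catalysis.

For rates, I'll use dp/dt = kon(1 − p) − koff·p for the active fraction, with kon proportional to intensity and roughly one per second under bright light. A recombinase would need a term for at least x of four subunits being active, but my enzyme acts alone, so I'll try R = R0·p. I'll fit induction to 1 − exp(−∫R dt), with separate koff and R0 values for each construct. This assumes negligible leak and first-order cleavage.

Finally, I'll check that the parent's off-time is plausible, probably tens of seconds, and that mutant-to-parent ratios survive changes in my assumptions. Those ratios go on the tube labels, since they may be much closer to one than the list suggests.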